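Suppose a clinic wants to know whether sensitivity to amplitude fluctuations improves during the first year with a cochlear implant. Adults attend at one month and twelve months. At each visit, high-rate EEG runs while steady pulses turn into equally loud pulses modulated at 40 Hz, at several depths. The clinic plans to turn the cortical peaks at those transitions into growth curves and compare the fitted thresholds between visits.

What will those curves rest on? Often just one point. In implant users, the change response usually drops out below full depth while the modulation is still encoded. Subtract two thresholds fitted that way and you mostly measure noise.

So look later in the same trials, at the 40-Hz steady-state response. Take the mastoid opposite the implant against Cz, and interpolate across every pulse artifact before filtering.

Now, the device can mimic this response, so demand a neural delay at each visit. Record full-depth modulation at 34, 37, 40 and 43 Hz, and plot unwrapped phase lag in degrees against frequency. The slope over 360 is latency in seconds. Brains take 30 to 50 milliseconds. Artifact takes almost none, and makes that recording unmeasurable.

Then run Hotelling's T² on the 40-Hz Fourier coefficients from roughly 200 two-second segments per depth. Compare the shallowest significant depths between visits, alongside their noise levels, because a quieter recording can look like improvement. Remember that these are upper bounds on encoding threshold. Claims about perception need listening tests.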